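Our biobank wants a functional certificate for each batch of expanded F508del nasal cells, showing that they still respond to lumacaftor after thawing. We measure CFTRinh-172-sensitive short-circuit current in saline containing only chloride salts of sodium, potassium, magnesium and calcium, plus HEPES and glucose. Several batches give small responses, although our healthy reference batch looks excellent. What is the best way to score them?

Ordinarily you would score against the healthy batch, but your phosphate-free saline selectively lowers corrected F508del current. Usable batches could appear less than half as active as they otherwise would.

Retest with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ on both sides, lowering KCl by 4.9 mM and maintaining pH 7.4. Leave sodium in the apical solution, or the gain vanishes. Then certify 100 × I(corrected)/I(healthy), stating the vehicle value and buffer. The size of the effect in your nasal cells is uncertain, so check one batch in both solutions.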